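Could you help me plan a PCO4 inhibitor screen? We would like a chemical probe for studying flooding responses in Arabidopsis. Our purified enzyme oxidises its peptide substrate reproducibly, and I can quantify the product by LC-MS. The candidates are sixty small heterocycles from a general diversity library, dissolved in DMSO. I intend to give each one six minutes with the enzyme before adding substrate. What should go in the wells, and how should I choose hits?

Preincubate as you propose, and give the DMSO controls exactly the same wait. This allows slow binders time to act while accounting for activity the enzyme loses on standing.

That step becomes misleading with PCO4 when the candidates are unreactive mimics of its peptide substrate. Prior contact with those can raise the rate several-fold and conceal inhibition, so they should be added together with substrate. Your heterocycles are unrelated to the substrate, and the conventional screen is appropriate.

1. Prepare a double-strength enzyme mix at pH 8 containing 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate.
2. Prepare a double-strength substrate mix in the same buffer containing 40 µM peptide and 10 mM TCEP.
3. Add each compound to a portion of enzyme mix at twice your intended screening concentration. Set up replicate vehicle wells with the same amount of DMSO on every plate.
4. Hold for six minutes at 25 °C, then add an equal volume of substrate mix. Stagger the wells if necessary to keep their contact times equal.
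5. Quench samples in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, and measure the product.
6. Fit a slope to the linear portion of each time course, leaving out late points where substrate depletion bends the curve.
7. Calculate R = compound rate / vehicle rate. Select compounds whose R lies below one by more than the scatter of the vehicle wells.
8. Confirm each selection with a dose-response curve, keeping the same order of addition and the same six minutes.

Report the preincubation time with your results, because a slow inhibitor's apparent potency depends on it. You do not need to duplicate this library in a second addition order.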